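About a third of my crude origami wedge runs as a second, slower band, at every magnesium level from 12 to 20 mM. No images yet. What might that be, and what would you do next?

My best bet is a dimer, most likely two wedges stacking through blunt helix ends. A discrete band suggests a defined species, and stacking can already be strong at 12 mM. Also, if every sample ran in the same magnesium-containing gel, the running buffer may have evened out their differences. Next likeliest is a dimer linked by base pairing, through complementary handles, exposed scaffold or shared staples. A long anneal may encourage either kind by keeping finished wedges warm together. The third candidate is a misfolded or partly open monomer.

I'd first refold at about 14 mM MgCl2 with the helix-end staples left out, alongside your usual mix. In the same run, include one tube without any handle extensions, one with a quarter of the scaffold concentration at unchanged staple concentration, and one with freshly pooled staples at tenfold excess. If your ramp runs overnight or longer, also move tubes of the usual mix to ice as it passes about 57, 52 and 47 °C. Run them all on cooled 1.5 to 2% agarose beside bare scaffold, which will reveal whether the extra band is just unfolded material or something in the scaffold stock.

If omitting the end staples removes the band, it's stacking, and you can either leave them out or reorder them with overhangs of four or five thymines. If removing handles works, redesign the offending sequences. Improvement at lower scaffold concentration points to association between particles, so fold dilute, and cover any long scaffold loops with extra staples. If the fresh pool cures it, staples were missing or too dilute. If an early tube is well folded with less of the slow band, end the ramp there and cool quickly to 4 °C. If nothing changes, suspect a trapped monomer and try 67 °C for 15 minutes followed by longer dwells where the wedge folds, which may be above 60 °C. Light scattering during slow cooling can locate that window. Should that fail, try a two- or three-day ramp and inspect the design for weakly connected seams.

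When you can get microscope time, cut out both bands and image them separately by negative-stain TEM, which distinguishes pairs from malformed singles directly. Meanwhile, rerun some of each extract: if either regenerates the other band, the species interconvert and purification won't last. If the fast band stays clean and looks right, two thirds is a workable yield, so gel-purify it and carry on.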